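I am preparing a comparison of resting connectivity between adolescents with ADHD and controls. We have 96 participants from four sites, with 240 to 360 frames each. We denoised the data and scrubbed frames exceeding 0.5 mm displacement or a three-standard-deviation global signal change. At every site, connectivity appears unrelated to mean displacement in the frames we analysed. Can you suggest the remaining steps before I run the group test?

Running it now could attribute to ADHD a difference caused by unequal data loss. Heavily scrubbed adolescents can have unremarkable motion in their remaining frames and still have distorted connectivity.

Add scrubbed-frame count and proportion retained to your motion measure. Site by site, correlate each with every connection, permute it across participants, and measure the area shared by the observed and permuted densities. Look for more than 95% on all three.

Where one misses, reassess denoising and examine individual scans. Drop corrupted or unalignable images, plus anyone with retention under Q1 − 3 × IQR or motion over Q3 + 3 × IQR, where IQR is your sample's interquartile range. Then recheck everything. If necessary, remove the lowest-retention participants one by one until all three pass. Needing many removals means the denoising should change.

Finish this before testing diagnosis, and give both initial and final overlaps. The threshold is a convention with limited evidence behind it, so also see whether your eventual group effect survives adjustment for proportion retained.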